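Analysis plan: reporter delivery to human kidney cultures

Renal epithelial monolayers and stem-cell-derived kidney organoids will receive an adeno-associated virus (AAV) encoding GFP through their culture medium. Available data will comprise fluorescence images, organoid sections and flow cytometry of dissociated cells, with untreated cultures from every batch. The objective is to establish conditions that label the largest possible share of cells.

The primary comparison will be between capsids, with AAV6 as the lead candidate against AAV2 and AAV9. All will carry identical cassettes at 100,000 vector genomes per cell. The endpoint will be the GFP-positive percentage of live single cells at 72 hours, gated on untreated cultures. We expect AAV6 to label most monolayer cells and the customary alternatives roughly a tenth or fewer, so omitting it could make receptive cultures appear resistant. Because organoid evidence is sparse, sections will verify interior coverage. Penetration and expression time will be investigated only after capsid selection.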